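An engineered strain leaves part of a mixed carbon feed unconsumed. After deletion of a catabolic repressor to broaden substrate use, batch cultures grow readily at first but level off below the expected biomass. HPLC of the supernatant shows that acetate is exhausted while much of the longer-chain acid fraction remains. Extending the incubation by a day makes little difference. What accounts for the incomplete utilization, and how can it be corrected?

Most likely, the deletion derepressed only part of the pathway, so growth stops when the acetate runs out. If this is E. coli lacking fadR, beta-oxidation is on, but butyrate and valerate also need the separately controlled atoDAEB genes for uptake, activation and cleavage.

To separate the causes, measure the final pH, then give portions of stalled culture acetate, ammonium plus trace elements, a pH correction, or nothing. Also test each residual acid alone at 5 to 10 mM.

1. If acetate alone restarts growth and the longer acids fail as sole substrates, the pathway is incomplete. Add a constitutive atoC allele or express atoDAEB. In other hosts, try an acyl-CoA synthetase suited to the remaining chain lengths. If the genes are present but silent, a second repressor may control them. Test a neighboring candidate by deleting it in your current strain, since removing it alone may do nothing. Branched acids generally need additional enzymes.
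2. If pH correction helps, acid consumption has made the medium too alkaline. Use 100 mM MOPS or pH control near 7.
3. If nutrients help, increase nitrogen or trace metals to match the carbon load.
4. If mainly odd-chain acids remain or propionate accumulates, suspect propionyl-CoA inhibition. Feed gradually and increase methylcitrate cycle expression.

Should targeted changes fail, plate about a billion deletion cells on the residual acid as sole carbon source, incubate for up to two weeks, and sequence several independent mutants to find the missing step.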